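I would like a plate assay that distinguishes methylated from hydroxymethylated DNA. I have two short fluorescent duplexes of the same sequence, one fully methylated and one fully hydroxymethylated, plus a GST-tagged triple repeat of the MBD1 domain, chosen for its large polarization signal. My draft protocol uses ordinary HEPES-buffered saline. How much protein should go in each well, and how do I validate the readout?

Begin with 0.5 µM protein, but bring NaCl up to 300 mM. Use 20 mM HEPES, pH 7.4, and 10–20 nM duplex. In ordinary saline, the triple repeat can give a large signal with almost no selectivity. The likely cause is electrostatic attraction to any DNA, which extra salt suppresses.

Not every lab sees the same behavior, so check it with your sequence. Run both binding curves at 150, 300 and 400 mM NaCl, going higher if necessary. Take the protein to several micromolar, since affinity falls as salt rises.

For each buffer, calculate r = Kweak/Ktight from the fitted dissociation constants. Keep a condition where r is large and the methylated duplex nearly saturates, and use protein near √(Kweak × Ktight). With simple binding and excess protein, your window is (√r − 1)/(√r + 1) of the full span, or about half at tenfold selectivity.

Validate by reading 0–100% methylated mixtures after 10–15 minutes and checking linearity. If you later compare fully methylated with hemimethylated DNA, restart at 400 mM NaCl and 1.5 µM protein.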